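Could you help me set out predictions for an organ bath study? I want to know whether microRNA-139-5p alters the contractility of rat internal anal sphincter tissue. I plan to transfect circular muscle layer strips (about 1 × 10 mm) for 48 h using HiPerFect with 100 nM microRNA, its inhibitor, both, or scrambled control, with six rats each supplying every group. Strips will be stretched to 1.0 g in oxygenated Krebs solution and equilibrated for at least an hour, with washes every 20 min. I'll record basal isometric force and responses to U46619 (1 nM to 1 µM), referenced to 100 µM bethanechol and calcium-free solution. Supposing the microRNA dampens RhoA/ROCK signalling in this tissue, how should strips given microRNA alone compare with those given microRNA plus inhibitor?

Strips given microRNA alone should develop less basal tone and contract less to U46619 than strips given microRNA plus inhibitor. Sphincter tone and thromboxane receptor responses both rely heavily on RhoA/ROCK restraining myosin phosphatase, and the inhibitor should neutralise the microRNA.

The strips also contain nerves, interstitial cells and matrix, so could changes in these account for the force? To overturn the prediction, they would have to oppose and outweigh reduced calcium sensitisation in the muscle. That is unlikely, because smooth muscle makes up most of this layer, its tone is largely myogenic, and U46619 acts on it directly. Your calcium-free baseline removes passive matrix tension, and each rat supplies comparable tissue to every group.

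The prediction therefore holds. Expect lower tone and a U46619 curve shifted downward, and possibly rightward, with microRNA alone. Adding the inhibitor should return both towards scrambled control values, with the extent of rescue depending on how completely it neutralises the microRNA. Compare the groups within each rat, with six as your sample size.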